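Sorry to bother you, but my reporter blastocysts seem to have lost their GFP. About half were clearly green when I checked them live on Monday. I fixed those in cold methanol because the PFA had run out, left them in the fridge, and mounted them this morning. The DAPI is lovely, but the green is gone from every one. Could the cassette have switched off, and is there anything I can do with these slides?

It's almost certainly the methanol, which denatures GFP and can destroy its fluorescence while leaving DAPI staining excellent. The cassette hasn't switched off, since the embryos were green until fixation and silencing wouldn't remove protein already made.

The fluorescence is unlikely to return, but an anti-GFP antibody can often detect the remaining protein. I'd try a few embryos first:

1. Photograph the DAPI, remove any sealant and soak the coverslip off in PBS without sliding it. Work under a dissecting scope, as the embryos may float free. Hard-set mountant takes longer, and you may lose some.
2. Wash three times in PBS with 0.1% Tween 20, permeabilise in 0.25% Triton X-100 for 15 minutes, and block in 3% BSA for an hour. Stain any stuck embryos on the slide.
3. Incubate overnight at 4°C with a polyclonal anti-GFP, typically at about 1:500.
4. Wash three times, add a red or far-red secondary at 1:500 for an hour, then wash and remount with a spacer. Avoiding green keeps you clear of most autofluorescence.

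Include a no-primary control and, if you have any, nongreen siblings fixed the same way. Methanol doesn't crosslink, so soluble GFP may have washed out, and a negative stain won't mean that an embryo lacked the reporter. If the rescue fails, the slides are still good for nuclear counts, and if you fixed only the green ones, Monday's scoring already tells you that they are carriers.

Next time, photograph them live, then fix in 4% PFA for 10 to 15 minutes at room temperature, store in PBS with a little BSA at 4°C in the dark, and image within a few days. Frozen single-use PFA aliquots are good insurance. If you run out again, borrow some or image live with Hoechst, and be wary of bottled formalin, which usually contains methanol.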